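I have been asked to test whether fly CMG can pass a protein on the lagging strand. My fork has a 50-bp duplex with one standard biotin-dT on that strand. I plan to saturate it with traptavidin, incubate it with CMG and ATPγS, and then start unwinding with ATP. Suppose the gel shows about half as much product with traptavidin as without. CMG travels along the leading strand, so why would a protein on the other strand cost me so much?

I should repeat the assay with CMG loaded before the traptavidin goes on. On this kind of fork, pre-bound traptavidin can halve unwinding because it is present during loading. It probably hinders CMG binding, but CMG might also bind normally in an unproductive state. I don't need to settle that, since reversing the order removes the inhibition either way.

I'll incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Traptavidin comes next, at a saturating amount and time taken from a pilot gel shift. Then I'll add an equal volume of 5 mM ATP mix containing excess free biotin and allow 10 minutes at 30°C.

Restored unwinding could simply mean that traptavidin never bound, so I'll label the lagging strand and check that the shifted fraction matches a reaction without free biotin. A helicase-free duplex challenged with biotin will test retention.

I'll run both orders beside a roadblock-free lane. If only pre-binding inhibits, I'll report a loading effect and conclude that moving CMG passes the protein.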